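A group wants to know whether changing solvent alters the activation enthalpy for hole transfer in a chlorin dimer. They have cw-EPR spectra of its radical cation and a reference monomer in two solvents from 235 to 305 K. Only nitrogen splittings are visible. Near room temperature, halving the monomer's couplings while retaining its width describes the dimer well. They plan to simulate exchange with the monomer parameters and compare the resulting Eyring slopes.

1. Does the room-temperature agreement justify their plan?

No. Averaging of unresolved protons can cancel finite-rate broadening, so neither negligible protons nor fast exchange follows.

2. How should they obtain rates?

They should measure proton couplings by ENDOR and exchange the largest isotropic ones alongside nitrogen. After refitting the monomer's residual width with those protons at each temperature in each solvent, they should fix it and fit only k.

3. Why does this affect the enthalpy?

Temperature-dependent rate errors distort the slope of ln(k/T) against 1/T. The bias is not well established, so they should compare slopes with and without protons.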